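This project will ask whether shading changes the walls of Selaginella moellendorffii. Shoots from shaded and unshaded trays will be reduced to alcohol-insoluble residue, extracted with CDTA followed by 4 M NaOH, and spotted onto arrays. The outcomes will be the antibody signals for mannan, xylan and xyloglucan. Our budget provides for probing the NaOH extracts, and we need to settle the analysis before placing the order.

Each spot's signal arises when a solvent releases a polymer, the membrane retains it and an antibody binds its epitope. Probing a single extract is therefore adequate only when little of the relevant signal lies in the other.

That condition can fail when spikemoss pectin is sought only in CDTA, because its signal can come mainly from NaOH. It also fails when mannan is sought only in alkali from ripe mango or banana. Our outcomes, however, are all hemicelluloses in S. moellendorffii, where NaOH gives almost all their signal. Probing CDTA would use more antibody and add little information.

For each replicate, we will treat 10 mg of residue with 50 mM CDTA at pH 7.5 and then 4 M NaOH with 0.1% v/v NaBH4. We will print dilutions and compare unsaturated signals per equal starting mass between light treatments, one antibody at a time. The results will describe extractable epitopes. We will probe only the NaOH extracts, as budgeted.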